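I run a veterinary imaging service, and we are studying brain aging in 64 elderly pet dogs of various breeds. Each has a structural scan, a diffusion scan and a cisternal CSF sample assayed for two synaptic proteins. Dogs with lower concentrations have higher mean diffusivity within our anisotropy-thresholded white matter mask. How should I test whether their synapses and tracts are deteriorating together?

Dogs vary widely in ventricle size, and roomy ventricles could both dilute proteins and raise diffusivity through fluid contamination that your mask misses. This concern rests on limited human evidence, so test it in your animals. Regress ventricular volume on intracranial volume and save the standardized residual. For each protein separately, fit diffusivity against concentration, age and sex, then add that residual using the same dogs. Compare the slopes and their confidence intervals. A steady slope is independent of ventricular size. A much smaller one cannot be disentangled from enlargement, which may itself reflect degeneration.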